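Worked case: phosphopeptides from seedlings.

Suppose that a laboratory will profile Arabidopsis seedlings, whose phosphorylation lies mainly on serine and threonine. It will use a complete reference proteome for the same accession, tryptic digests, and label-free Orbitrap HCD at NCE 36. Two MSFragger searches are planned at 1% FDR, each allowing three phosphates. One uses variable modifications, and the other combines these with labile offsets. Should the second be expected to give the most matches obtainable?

Gaps in the sequence database often trouble plant work, but a complete, matching proteome removes that concern.

Notice, rather, that both searches provide for a state that seldom survives the measurement. Covering an uncommon state looks like free insurance, yet it contributes little evidence. The extra candidates probably also push up the score needed to hold the error rate steady, though this has not been tested.

The uncommon state here is a fragment with its phosphate still attached. Adding offsets should improve on the first search, but retaining the variable modification is likely to leave identifiable spectra unmatched. The laboratory would mistake the better of two results for the best available.

Near NCE 35, offsets alone outperform the combined search, by about 15% in human label-free data; the two are roughly equal at NCE 25. The chemistry should hold in plants, although the margin may differ. Delete phosphate from the variable modifications and enable labile mode, with offsets of 0, 79.96633, 159.93266 and 239.89899 restricted to S, T and Y. Even triply phosphorylated sequences can be identified from their summed offset. Enable delta mass localization with a fragment remainder of −18.01056, and retain neutral loss removal. To learn the margin in seedlings, compare spectra and unique peptides against the combined search on a few runs at the same FDR.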